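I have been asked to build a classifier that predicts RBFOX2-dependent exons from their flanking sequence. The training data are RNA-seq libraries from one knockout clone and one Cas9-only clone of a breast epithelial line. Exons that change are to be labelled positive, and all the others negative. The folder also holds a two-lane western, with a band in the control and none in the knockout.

That western has no parental lane. A selected control can retain a band while making far less RBFOX2 than its parent, so my negatives could include real targets that need normal levels. The classifier would then learn only the most sensitive exons.

Before assigning labels, I will request a blot of the control beside serially diluted parental lysate, with a loading marker. If the levels match and known targets respond, I can proceed. If the control is low, I need RNA-seq from parental cells and controls that match them. Until then, unchanged exons stay unlabelled.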